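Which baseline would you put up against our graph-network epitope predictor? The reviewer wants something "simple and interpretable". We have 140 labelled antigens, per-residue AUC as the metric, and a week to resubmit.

I'd use logistic regression on a few structural features, which takes about a day and gives readable coefficients.

1. With the antibody removed, calculate relative solvent accessibility, Cα neighbour count within 10 Å, hydrophobicity and charge. Add 10 Å neighbourhood averages of accessibility, hydrophobicity and charge, to test whether your network beats simple smoothing.

2. Add a distance-weighted sum of epitope versus non-epitope amino acid log-odds over about 20 Å, fitted within training folds. Keep buried residues in the background, since all-residue AUC rewards surface versus core composition.

3. Standardise within training folds and fit with L2 regularisation, C = 1 and balanced class weights. Use identical folds for both models, keeping homologous antigens together.

4. Report mean per-antigen AUC and the paired difference with a 95% interval, bootstrapping antigens or families because residues aren't independent.

Include accessibility alone as an untrained reference, and repeat the comparison on surface residues only. That answers the likely next question of whether your network just detects exposure.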